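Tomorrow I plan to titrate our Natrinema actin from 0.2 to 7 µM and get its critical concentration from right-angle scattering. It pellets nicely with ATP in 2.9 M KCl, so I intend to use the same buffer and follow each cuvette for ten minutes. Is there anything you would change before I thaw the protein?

Yes, try a crowder first, because haloarchaeal actin that pellets can still scatter undetectably. Test 7 µM protein and 3 mM MgATP with and without 17.6% PEG 8000, checking that ADP controls stay near background and no salt crystallizes. This amount comes from just one protein, so adjust as needed. If PEG is required, include it throughout your series and take 315 nm endpoints after three hours at 37 °C. Subtract PEG blanks and fit a flat baseline joining a rising line. Their junction is the apparent critical concentration, which you should check against PEG-free pelleting.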